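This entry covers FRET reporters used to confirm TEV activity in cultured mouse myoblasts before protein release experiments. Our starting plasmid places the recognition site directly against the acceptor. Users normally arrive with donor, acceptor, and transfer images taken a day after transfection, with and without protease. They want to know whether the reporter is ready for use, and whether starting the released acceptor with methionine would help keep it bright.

1. Calculate R = E(with protease)/E(without protease) from single-cell FRET efficiencies corrected for bleed-through and direct excitation. R approximates the uncut fraction, which can exceed half after overnight expression when a folded domain adjoins the site.

2. Titrate protease plasmid. Wide scatter and a steadily falling R indicate unfinished cleavage.

3. Keep glycine immediately after the cut. Methionine works in purified digests, but slowing an already poor reaction can leave nearly all the reporter intact.

4. Insert a charged spacer of about ten residues, for example one built around FLAG, before the acceptor. This matters most, because it can make cleavage almost complete, probably by improving access, while preserving the released acceptor.

5. Check the calibrated donor-to-acceptor ratio. A rise suggests acceptor degradation, although proteasome involvement is tentative and needs an inhibitor test.

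6. Compare constructs at the same subsaturating dose, since excess protease masks differences. Approve one with R near zero, little scatter, and a ratio near one. This guidance rests on limited HeLa evidence, so verify it in myoblasts.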